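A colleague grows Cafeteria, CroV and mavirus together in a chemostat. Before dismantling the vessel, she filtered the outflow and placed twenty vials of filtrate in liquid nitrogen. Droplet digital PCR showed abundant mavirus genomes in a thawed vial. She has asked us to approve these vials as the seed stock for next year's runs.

Digital PCR counts genomes whether or not they can infect, and free mavirus reportedly loses infectivity when frozen. Evidence is sparse, so test whether thawed material multiplies with CroV. Meanwhile, filter fresh, unfrozen outflow twice at 0.22 µm and add it, without CroV, to a host lacking inducible virophages. Give it a week to integrate, clone by dilution, and cryopreserve PCR-positive cells. Seed future runs by inducing those cells with CroV and amplifying once in unmodified host, using at most 0.01 infectious virophages and 0.1 infectious CroV per cell.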